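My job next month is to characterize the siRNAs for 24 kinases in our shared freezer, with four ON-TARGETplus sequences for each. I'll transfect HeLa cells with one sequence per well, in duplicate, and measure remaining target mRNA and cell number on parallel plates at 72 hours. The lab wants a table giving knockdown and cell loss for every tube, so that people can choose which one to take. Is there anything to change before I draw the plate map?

Four wells per gene makes me think about whether I could combine them. That question arises when a screen reduces the four readings to one gene score. For that purpose, a pool can be as reproducible as averaged singles in HeLa kinome screens, in some labs at least, and the extra wells may buy nothing.

My table, however, has a row for every tube. If a mixed well lost most of its target mRNA, I couldn't say which sequences were effective. If it lost half its cells, I couldn't say which tube people should be wary of. The differences among the four are exactly what I've been asked to measure, so each needs its own well.

That makes 96 siRNAs and 192 wells per readout, plus the usual non-targeting and mock controls. I'll keep the siRNA concentration constant, express mRNA and cell number relative to the non-targeting wells on each plate, and list both replicates beside each tube's identifier. The plate map can go ahead with one sequence per well.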